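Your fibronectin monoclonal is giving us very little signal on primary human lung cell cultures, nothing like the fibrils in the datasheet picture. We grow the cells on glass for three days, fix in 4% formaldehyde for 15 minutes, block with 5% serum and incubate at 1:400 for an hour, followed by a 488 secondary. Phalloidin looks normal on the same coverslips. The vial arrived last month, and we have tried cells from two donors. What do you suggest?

My best bet is that the cultures have laid down little fibronectin matrix, especially if they are epithelial or still subconfluent. Lung fibroblasts usually make obvious fibrils once confluent, whereas airway epithelial cells make far fewer. These are the causes I would consider, in order.

1. There may be too little matrix. Seed densely and stain after five to seven days, including several at confluence. Wash gently, since the layer can peel off glass.
2. Formaldehyde may mask the epitope. Try methanol at -20°C for 10 minutes, leaving out phalloidin, which fails after methanol.
3. The antibody may be too dilute. Try 1:100 and 1:200 overnight at 4°C. Block and dilute in 1 to 3% BSA, because fibronectin in serum can soak up a cross-reactive antibody.
4. The reagents may be mismatched. Check that the secondary suits the primary's host and isotype, and whether the clone requires a particular splice form.

The quickest test is to stain confluent human fibroblasts beside your cells, using both fixatives, BSA and 1:100 overnight, with a secondary-only control. If only the fibroblasts show fibrils, your cultures are the explanation. If only methanol works, it is fixation. If everything stays blank with a proven secondary, send us the lot number and images so we can look into replacing the vial.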